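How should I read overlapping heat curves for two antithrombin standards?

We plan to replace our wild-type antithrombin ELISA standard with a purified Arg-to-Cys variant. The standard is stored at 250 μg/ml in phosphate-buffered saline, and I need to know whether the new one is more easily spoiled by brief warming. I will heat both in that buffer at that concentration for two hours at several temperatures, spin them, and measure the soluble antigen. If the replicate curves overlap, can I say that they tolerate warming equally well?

Yes, as far as soluble antigen in that buffer goes, and that is the property you care about.

A match like this can mislead when someone uses it to argue that a variant behaves normally in cells. Stability depends on the medium. Yeast-expressed Arg378Cys C1-inhibitor, another serpin with an added cysteine, can match wild type in dilute buffer and still be less heat-stable in 30% Ficoll, perhaps through crowding or perhaps through Ficoll's chemistry. If you were investigating a patient's deficiency, that risk would justify heating both proteins with and without Ficoll.

Your standard, however, is stored in the very buffer you are testing, at the same concentration. A difference that appeared only in Ficoll would not change how you look after those tubes.

Express each reading as a percentage of the same protein kept at 4 °C, and check that your temperatures go high enough for both curves to fall. If they agree within replicate scatter, report no detectable difference after two hours of heating in storage buffer, and apply the same precautions against warming to both.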